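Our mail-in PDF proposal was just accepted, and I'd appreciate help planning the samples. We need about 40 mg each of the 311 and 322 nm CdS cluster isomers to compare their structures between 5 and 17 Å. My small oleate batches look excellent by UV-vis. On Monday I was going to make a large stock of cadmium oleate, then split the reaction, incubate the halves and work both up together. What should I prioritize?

Make Monday's stock cadmium phenylacetate instead. With oleate, excellent clusters can partly transform into ordinary quantum dots while being purified, contaminating the very distances you want to compare. Not every lab finds the same advantage, so pilot the workup and look for a stationary peak without added absorption to the red.

Then handle the halves separately, since temperature alone interconverts even dried isomers: toward 311 nm at 15 °C, toward 322 nm at 50 °C. Establish how long each lasts, set drying, storage, transit and beamline temperatures accordingly, and request UV-vis immediately after collection.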